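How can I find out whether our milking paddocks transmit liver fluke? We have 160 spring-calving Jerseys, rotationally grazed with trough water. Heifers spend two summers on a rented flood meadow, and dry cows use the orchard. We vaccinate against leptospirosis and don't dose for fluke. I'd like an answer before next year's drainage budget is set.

Best answer: Your animals pass through several places, and you want to pin an infection on one. A test for something long-lasting can't do that alone, because it comes up positive wherever the animal happens to be standing later. Flukes from the flood meadow could have you paying to drain paddocks that infect nothing.

So don't just bleed the old cows and count positives. Untreated heifer infections can apparently keep many cows positive for years. Most flukes are lost within two years, but a few survivors probably keep the antibodies going.

Before turnout, have your vet sample heifers entering their second summer, first-lactation cows and your oldest cows. Ask for the actual S/P% antibody values, plus coproantigen tests or egg counts on the cows' dung. Low to moderate values that slide with age, with hardly any eggs, point to old infection. High values into old age, strong antigen results and several shedders point to reinfection.

Then retest the negative cows' blood at housing, and their dung in winter or spring. Keep them out of the orchard and off other grazing meanwhile. If they turn positive, the paddocks are implicated. If they stay negative, risk on the paddocks was low that season, so turn to the heifers' meadow, check the orchard separately and repeat after an unusually wet year.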